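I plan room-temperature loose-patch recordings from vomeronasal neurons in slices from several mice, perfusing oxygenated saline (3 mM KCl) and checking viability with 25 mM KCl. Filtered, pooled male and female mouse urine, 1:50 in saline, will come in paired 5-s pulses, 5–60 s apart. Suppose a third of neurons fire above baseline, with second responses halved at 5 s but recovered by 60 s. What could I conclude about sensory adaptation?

Paired-pulse testing is simplest with a defined stimulus that acts only through receptors and clears between pulses, so I need to ask whether diluted urine behaves that way.

Urine also brings potassium and urea. At roughly 100–300 mM potassium, a 1:50 dilution adds about 2–6 mM. That isn't trivial for such excitable neurons, but the total remains well below the 25 mM viability stimulus. To explain my result, it would have to drive a third of the cells while leaving the other KCl-responsive cells silent. A few near threshold might respond, but selective receptor activation fits that pattern more naturally. Urea would be roughly 20–30 mM, a modest osmotic load from an uncharged, fairly permeant solute, and is unlikely to drive much firing. Artificial urine matched for salts and urea would confirm this cheaply.

Could the second response simply reflect deterioration? Recovery at 60 s argues strongly against that, and loose-patch recording leaves the cytoplasm intact. Any urine lingering at 5 s would lengthen the adapting exposure, affecting my estimate of the timing more than the conclusion.

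I would conclude that urine-responsive vomeronasal neurons show reversible short-term adaptation, with spike output halved at a 5-s interval and restored within a minute under these conditions. Because spikes are the final output, I couldn't say whether it arises in receptor transduction or in spike generation, such as slow sodium-channel inactivation. Comparing paired urine pulses with paired current injections would help separate those.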